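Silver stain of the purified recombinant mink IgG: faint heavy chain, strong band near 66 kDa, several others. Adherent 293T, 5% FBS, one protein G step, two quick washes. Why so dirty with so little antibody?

The 66 kDa band is almost certainly BSA carried over from the serum. Medium with 5% FBS contains roughly 1 to 2 mg/mL albumin, while adherent 293T often give only 1 to 10 µg/mL antibody, so two quick washes can easily leave more albumin than product. The other bands are probably serum proteins and light chain, and some of that faint heavy chain may be bovine IgG, which protein G binds well.

The low yield is most likely modest expression, followed by poor capture, as I wouldn't assume mink IgG binds protein G strongly. Incomplete elution is less likely. To separate these, blot equivalent amounts of starting medium, flow-through, eluate and boiled beads, with untransfected medium as a control. Use an antibody against your tag, or an anti-ferret IgG, which should cross-react with mink. Follow the heavy chain, since free light chain flows through anyway. A weak signal in the starting medium points to expression, a strong one in the flow-through to capture, and antibody left on the beads to elution.

Next time, rinse the cells the day after transfection, switch to Opti-MEM or a serum-free 293 medium, and harvest four to five days later. If they won't tolerate that, use 1 to 2% ultra-low IgG FBS, though this still brings albumin. Compare protein A and protein G on a few mL, since protein A is often better for carnivore IgG and picks up less bovine IgG. Species preferences mostly describe the mix of subclasses in serum, and your single subclass may differ. Aligning its Fc with human IgG1 gives a hint, as largely conserved protein A or G contact residues at the CH2/CH3 junction make that resin worth trying, but let the small test decide.

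Use only 50 to 100 µL of resin per 50 mL of filtered medium and bind overnight at 4 °C. Wash five times with at least 10 bed volumes, including two washes with 0.5 M NaCl and 0.05% Tween 20, and finish in PBS. Move the beads to a fresh tube before eluting, because albumin clings to plastic. Elute with 0.1 M glycine pH 2.7 and neutralise immediately.

If expression is the limit, check transfection with GFP and try extra light-chain plasmid, then move to Expi293 cells. Judge purity by Coomassie, as silver exaggerates minor contaminants.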